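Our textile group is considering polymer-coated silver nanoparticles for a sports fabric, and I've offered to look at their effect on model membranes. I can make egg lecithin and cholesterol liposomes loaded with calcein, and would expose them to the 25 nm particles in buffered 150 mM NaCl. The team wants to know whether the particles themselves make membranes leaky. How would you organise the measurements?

The usual approach compares particles in saline with saline alone, but that cannot distinguish a particle effect from one requiring particles and salt together. In fluid phosphocholine vesicles, 10 nm citrate-stabilised gold causes rapid leakage with NaCl, although neither does much alone. Whether coated silver behaves similarly with your lipids is an open question, so treat the medium as a variable from the outset.

1. Gel-filter a single liposome preparation into buffered sucrose without NaCl.
2. Match the sucrose medium and your saline to the measured osmolarity of the dye solution.
3. Record triplicates with and without silver in each medium, using 494 nm excitation and 514 nm emission.
4. Lyse with 10% (v/v) Triton X-100 and read after 30 minutes. Divide each blank-subtracted signal by this maximum.

Release confined to saline indicates salt dependence, while release in both media shows that added salt is unnecessary. The saline figure remains a valid measurement for salty conditions.

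Put all four conditions on your first plate, and send the team separate results for silver in saline and silver in sucrose.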